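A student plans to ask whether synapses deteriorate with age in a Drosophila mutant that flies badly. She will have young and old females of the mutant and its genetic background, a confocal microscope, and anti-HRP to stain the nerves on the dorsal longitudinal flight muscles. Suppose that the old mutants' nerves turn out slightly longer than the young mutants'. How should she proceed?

**1. Most people would first compare lengths and call these synapses intact. Why is that unsafe?**

Anti-HRP stains neuronal membrane, including boutons (terminal swellings) without detectable synaptic markers. In females of several flight-impaired mutants, length on these muscles stays level or rises with age while the marker-positive share of boutons falls. Her longer nerves cannot tell her whether this line is among them.

**2. What should she measure?**

She should co-stain for presynaptic Synapsin in at least four flies per age and genotype, using identical imaging settings. Working blind, she should trace length and identify boutons by anti-HRP alone, then calculate 100 × Synapsin-positive boutons / all boutons for each fly. She should test flight too, because markers can decline without a detectable flight defect. Other lines do shorten, so each new line needs both readouts.

**3. How does she choose her main readout?**

She compares the mutant's change with its background's. Equal changes suggest ordinary aging, background or staining. An excess Synapsin loss probably means deterioration, although weaker staining of aged mutant tissue could also produce it. If she finds that excess with preserved length, she should make markers primary and add postsynaptic dPak.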